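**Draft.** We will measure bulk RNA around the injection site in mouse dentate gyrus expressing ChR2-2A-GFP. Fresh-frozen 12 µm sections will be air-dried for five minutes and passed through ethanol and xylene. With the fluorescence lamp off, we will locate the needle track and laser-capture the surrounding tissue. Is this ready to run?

**Comments.** A landmark is standing in for a label after harsh processing. Such substitutes are often unnecessary, because retained signals can be surprisingly durable. Mycobacteria, for instance, keep their viability stains through formaldehyde. Likewise, directly fused ChR2-YFP outlines even dendrites after this protocol, so ignoring it would waste a good guide.

That requires an anchor, however, and the 2A leaves your GFP soluble. It will vanish during air-drying, so these slides will hold no useful fluorescence to overlook. Proceed as drafted.

1. Dry and dehydrate the sections.
2. Find the track under transmitted light.
3. Capture the surrounding tissue and lyse within about an hour.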